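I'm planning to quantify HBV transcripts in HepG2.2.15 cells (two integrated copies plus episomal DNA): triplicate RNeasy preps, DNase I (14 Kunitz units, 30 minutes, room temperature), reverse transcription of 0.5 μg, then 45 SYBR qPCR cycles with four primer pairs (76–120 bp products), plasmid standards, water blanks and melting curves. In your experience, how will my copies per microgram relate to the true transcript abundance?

The obvious reading is that your numbers will track transcript abundance, since the products are short and you have standards and melting curves.

What could undo that is HBV DNA, which gives identical amplicons and wouldn't show in water blanks. Two integrated copies hardly matter, but replicative DNA could reach hundreds of copies per cell. Still, the transcripts are probably at least as plentiful, RNeasy favours RNA, and your digestion should remove most of the DNA that remains. If roughly 1% survived, it would disappear into replicate scatter. A no-RT well would confirm that cheaply.

Then there is the calibration. Plasmids skip reverse transcription, which converts only part of the RNA, and they offer two template strands where cDNA offers one. Both push your estimate down, similarly across preps. Each primer pair also counts every overlapping transcript that spans its site.

So the obvious reading holds. Your values should follow real RNA levels well, as cDNA equivalents per microgram, with absolute numbers probably lower than the truth by roughly a few fold.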